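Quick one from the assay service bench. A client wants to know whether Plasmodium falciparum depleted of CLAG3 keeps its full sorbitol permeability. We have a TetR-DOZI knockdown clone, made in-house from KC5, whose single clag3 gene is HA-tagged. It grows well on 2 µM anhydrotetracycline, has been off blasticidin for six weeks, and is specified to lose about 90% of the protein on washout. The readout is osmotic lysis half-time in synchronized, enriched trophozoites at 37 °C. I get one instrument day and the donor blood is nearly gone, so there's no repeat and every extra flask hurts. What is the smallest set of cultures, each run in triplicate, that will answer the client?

What we measure is how fast infected cells burst in sorbitol, and the obvious comparison is the clone with and without anhydrotetracycline. That tells us what washout does. The client's word, though, is "full", meaning the permeability of a parasite with normal CLAG3, so two cultures suffice only if the induced clone is normal.

We don't know that it is. Its clag3 locus carries a tag and an aptamer array, which can lower expression even with inducer present, and the specified 90% loss is relative to that unknown starting level. Good growth is little reassurance, because rich medium supports parasites with considerably reduced channel activity. Both flasks could therefore give the same half-time while both lyse more slowly than KC5, and we would wrongly report full permeability. An HA blot cannot expose this, since the parent has no tag. KC5 itself needs a flask.

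Does anything else earn one? Blasticidin can select for reduced channel activity, but six weeks without it makes lingering silencing less likely, and there is no second clag3 to switch to. KC5 on anhydrotetracycline adds little, because the decisive comparison is between two drug-free cultures. Uninfected cells barely lyse in sorbitol. The induced clone stays, as it separates an effect of depletion from one of engineering.

We also need the assayed cells to be truly depleted. CLAG3 is made in schizonts and carried into the next red cell, so washout must precede that synthesis. Aptamer arrays can also shorten and lose regulation, which we can check without extra culture.

Run three cultures in triplicate, stage-matched in the same blood: untreated parental KC5, the clone on anhydrotetracycline, and the clone washed out from rings of the preceding cycle. Save a little of both clone harvests for an HA blot. Report full permeability only if the depleted clone matches KC5. A reduced induced baseline is a risk rather than a finding, but I am confident that two cultures could not exclude it.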